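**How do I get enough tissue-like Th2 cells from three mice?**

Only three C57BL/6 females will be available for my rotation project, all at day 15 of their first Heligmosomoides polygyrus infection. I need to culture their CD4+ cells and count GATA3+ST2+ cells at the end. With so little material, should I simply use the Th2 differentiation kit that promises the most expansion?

**Best answer**

No, because total expansion is a poor guide to the cells you need. The usual combination of anti-CD3/CD28, IL-4 and anti-IFN-γ fills wells with GATA3+ cells that nearly all lack ST2. With infection-primed donors, it leaves you a smaller fraction and a smaller count of ST2+ cells than IL-2 plus IL-33 would. Most of that loss is due to anti-CD3/CD28, and spiking in IL-33 barely offsets it.

Purify all CD4+ cells from the spleens and mesenteric lymph nodes. Put them in plain wells at 0.5 million/mL in complete RPMI 1640 with 10% FBS, and give them 100 U/mL human IL-2 and 25 ng/mL IL-33 for five days. Use none of the kit's polarizing reagents. The culture will be mixed, so count live GATA3+ST2+FOXP3− cells to exclude regulatory cells.

You can stretch scarce material with IL-25 and TSLP, though less is known about the resulting cells. One without the other brings no extra yield. As numbers are your constraint, add both at 25 ng/mL each.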